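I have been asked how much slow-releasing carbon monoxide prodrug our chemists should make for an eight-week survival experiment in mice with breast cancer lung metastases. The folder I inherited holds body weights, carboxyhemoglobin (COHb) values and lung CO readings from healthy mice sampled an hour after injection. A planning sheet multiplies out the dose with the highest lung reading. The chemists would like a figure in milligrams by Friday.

The quantity depends on dose and schedule, and this folder establishes neither. Lungs already hold about 8–9 pmol/mg of CO, with a standard deviation of 1–2. A useful dose may disappear into that spread. Following the planning sheet could mean making too much compound and overdosing mice for eight weeks. COHb predicts benefit poorly too, so I will request a pilot batch first and proceed as follows.

1. I will use the healthy-mouse records for an initial check of tolerability and COHb, then keep watching weight and condition during repeated dosing.
2. I will run three weeks in our tumor model, starting with about six mice per group. Each dose gets a matched CO-depleted control to account for the rest of the molecule. If our compound's half-life is near 1.5 hours, 5 mg/kg intravenously is a sensible start. Little is known below that, so I will include a lower dose.
3. I will compare 5 mg/kg three times weekly with 15 mg/kg once weekly, concurrently, since support for splitting is slight.
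4. I will image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, clustered by mouse.
5. Before dosing, I will define a worthwhile slowing and commit to the lowest tolerated dose that achieves it with the 95% interval for d below zero. With natural logs, a d of −0.04 per day would leave a little under half the control signal at three weeks, given equal starts.
6. I will check lung histology and nuclear SP1 staining, treating SP1 as unvalidated supporting evidence.

Then the order is dose in mg/kg × body mass in kg × injections per mouse × mice, plus handling losses and material for the depleted control. On Friday I can give that figure for the pilot. The large batch waits for the tumor response.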